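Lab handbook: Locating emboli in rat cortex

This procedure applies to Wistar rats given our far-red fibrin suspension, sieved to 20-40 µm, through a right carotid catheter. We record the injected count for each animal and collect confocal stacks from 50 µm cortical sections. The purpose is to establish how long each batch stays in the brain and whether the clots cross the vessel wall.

A hasty report of "no extravasation on day two" would assign a result to clots that may no longer exist. Small clots can be undetectable throughout rat vessels and parenchyma by 24 hours, even though they last days in mice.

1. Pilot each preparation at 0, 1, 3, 6 and 24 hours, because clearance timing is poorly established. Time zero checks arrival and label survival.
2. Co-inject a low, counted dose of green polystyrene beads. They persist and verify delivery, but excess beads injure vessels.
3. Exclude rats with few or no beads, since failed injections mimic clearance.
4. Count both particles in the same sections. Divide clots per bead by the time-zero value to estimate retention, remembering that fragments can inflate it.
5. Collect experimental brains while clots remain plentiful. Use intravenous lectin and laminin staining to distinguish lumen, wall and parenchyma.
6. If clots are absent, record the volume searched and leave proportions undefined. Absence does not reveal an exit route.
7. Use beads for extravasation over days, because they remain available to score.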